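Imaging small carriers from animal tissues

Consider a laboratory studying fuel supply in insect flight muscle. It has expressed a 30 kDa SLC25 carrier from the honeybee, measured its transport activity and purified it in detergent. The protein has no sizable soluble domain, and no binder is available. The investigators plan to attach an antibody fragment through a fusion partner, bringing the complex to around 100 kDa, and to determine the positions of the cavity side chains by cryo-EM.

A hasty analysis would report the resolution of the well-aligned Fab as though it described the carrier. Fusion partners such as BRIL can hinge at their junctions despite careful design, leaving the target too blurred to build. Rigidity matters as much as mass.

A better first attempt uses a relative's binder. For this fold, a nanobody recognizes the loop linking helices 4 and 5 of uncoupling protein 1. Provided the bee loop is of similar length, variable among orthologs and functionally dispensable, replace it with the donor's complete epitope segment. Place the joins where superposed backbones agree, preserve register, omit linkers and transfer nearby supporting residues too. Copy Fab-contacting framework residues from TC-Nb4 into the nanobody so that the universal Fab, NabFab, can bind. Add the elbow-stiffening nanobody and establish that the four components coelute.

Because only one target underpins this strategy, each new chimera needs expression and activity checks against wild type. Success means side-chain detail in the carrier's own helices, and the grafted loop says nothing about native structure.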